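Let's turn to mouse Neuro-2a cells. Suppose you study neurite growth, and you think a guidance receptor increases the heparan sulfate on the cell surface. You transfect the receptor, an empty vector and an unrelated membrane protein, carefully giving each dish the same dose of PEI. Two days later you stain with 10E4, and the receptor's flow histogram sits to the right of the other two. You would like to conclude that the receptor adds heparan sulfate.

But which histograms moved? PEI makes cells swallow their heparan sulfate proteoglycans. Both controls may have slid left while your receptor held its cells in place. The same dose need not cause the same loss.

So repeat all three plasmids with Lipofectamine as your main test, keeping PEI alongside, and add a dish you never transfect. Harvest together and avoid trypsin. Does the lipid's empty vector match that untouched dish? If not, try electroporation. Check, too, that surface receptor expression is similar between reagents, with a probe that doesn't bind heparan sulfate.

Now subtract background from your medians and divide receptor by empty vector for each reagent. The log of the PEI ratio minus the log of the lipid ratio measures reagent dependence. Independent transfections give you its confidence interval.

If the receptor beats the untouched dish with both reagents, you have evidence of a gain. If it only closes the gap that PEI opened, that suggests protection. We have little evidence on how widespread protection is, which is why you test your own cells.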